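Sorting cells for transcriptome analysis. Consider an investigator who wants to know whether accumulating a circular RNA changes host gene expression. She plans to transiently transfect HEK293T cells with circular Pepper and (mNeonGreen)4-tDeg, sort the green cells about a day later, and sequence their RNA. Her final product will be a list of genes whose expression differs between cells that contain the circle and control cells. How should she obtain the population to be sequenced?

The gene list depends on the sorting gate, and the gate depends on the reporter being dark when Pepper is absent. The degron alone does not ensure this. In transiently transfected HEK293T cells, an EFS-driven reporter is bright without Pepper and gains only about twofold with it. A gate drawn just above untransfected cells then admits cells for expressing the reporter, whether or not they contain the circle. Any such cells dilute real expression differences, and deeper sequencing cannot correct the mistaken selection.

Driving the reporter from UbC gives a nearly dark background and roughly tenfold activation, which makes fluorescence a much better guide to the RNA. The weaker miniCMV promoter is also nearly dark, but offers less contrast.

The investigator should accordingly replace miniCMV in Addgene #129402 with UbC, using MluI and HindIII, and transfect this reporter with and without circular Pepper in triplicate. The next day, she should record both conditions in the FITC channel at identical settings, place the gate above the reporter-only distribution, and collect the Pepper-transfected cells within that gate for sequencing.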